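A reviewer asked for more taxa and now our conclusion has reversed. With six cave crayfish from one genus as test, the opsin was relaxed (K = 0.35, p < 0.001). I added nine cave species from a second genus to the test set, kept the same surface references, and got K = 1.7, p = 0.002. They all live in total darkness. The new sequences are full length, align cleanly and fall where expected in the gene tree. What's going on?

Most likely the two genera are under different selective regimes, and RELAX is forcing one K onto both. They probably entered caves independently, and the nine new species can dominate the fit. The second genus may be a recent colonist or still use this opsin. Recent colonisation alone would pull K towards 1, though, so 1.7 needs further explanation.

The next candidate is the reference set. If it lacks close surface relatives of the second genus, you are confounding habitat with lineage, so add some. Check the labels as well, because a long stem branch marked as test may represent mostly surface history. Finally, RELAX can settle on a local optimum, sometimes on the wrong side of 1.

The quickest check is to test each genus separately on the expanded alignment, leaving the other unlabelled and specifying the surface references explicitly. Repeat these and the pooled run about five times from different starting values, keeping the best likelihoods. Stable, opposite K values point to a lineage difference. If K flips between runs, try two rate classes. Look at the omega distributions too, since a tiny class with huge omega can drive apparent intensification.

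If the difference holds, report each genus alongside the pooled result and restrict the relaxation claim to the first. If the fits stay unstable, fall back on codeml branch models with one omega per group.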